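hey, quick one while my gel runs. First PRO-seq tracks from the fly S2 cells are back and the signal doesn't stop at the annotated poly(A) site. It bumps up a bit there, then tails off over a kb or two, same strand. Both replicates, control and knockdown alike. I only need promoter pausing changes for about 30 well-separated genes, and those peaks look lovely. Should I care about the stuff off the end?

No, that's normal. Pol II keeps transcribing after the RNA is cleaved at the poly(A) site. It slows down there, giving the bump, then terminates gradually downstream. PRO-seq maps engaged polymerases, so a tail of a kb or two is just what you'd expect.

For your 30 genes, count the pause window (say TSS to +150) and the body (+300 to about 500 bp before the poly(A) site), keeping the bump out of your pausing index. Use identical windows in both conditions, and compare pause and body counts separately too, since either can move the ratio.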